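Read hastily, a myosin pulldown containing one kind of light chain says that the motor uses only that chain. In fact calmodulin can fill most of the sites, and probably just leaves during washing. Adding it back restores speed. Isolation favors slow leavers, and repeating it would reproduce the same omission.

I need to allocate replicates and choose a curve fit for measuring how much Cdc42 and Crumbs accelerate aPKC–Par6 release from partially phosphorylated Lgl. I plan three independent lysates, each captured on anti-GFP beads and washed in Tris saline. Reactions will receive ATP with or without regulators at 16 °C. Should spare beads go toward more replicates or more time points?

Neither helps if washing changes the starting material. My counterpart to calmodulin is probably ADP, left from the last phosphorylation, although losing it would speed things up. Empty kinase can take up ATP without regulated exchange, so I would get a precise overestimate of basal release and too small a regulatory effect.

The spare beads should go to a second arm. I'll split each preparation, preload half with 10 µM ADP and 10 mM MgCl₂, and start reactions with 100 µM ATP without another wash. Sampling from zero to 15 minutes, I'll normalize kinase to Lgl and time zero, then fit F(t) = P + (1 − P)exp(−kt). In unloaded ATP-only reactions, 1 − P should roughly estimate the empty fraction. I'll measure the regulators' effect within the preloaded arm.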